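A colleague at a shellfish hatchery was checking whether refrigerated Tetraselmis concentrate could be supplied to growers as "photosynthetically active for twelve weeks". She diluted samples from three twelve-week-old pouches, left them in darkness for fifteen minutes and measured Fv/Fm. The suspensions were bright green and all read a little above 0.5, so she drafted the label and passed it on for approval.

The label needs a rapid light curve first. Stored algae can keep both their colour and this ratio while electron transport is undetectable, though whether Tetraselmis does so needs checking.

Expose stored and fresh samples to increasing irradiances, E, for 20 seconds apiece, until the fresh ones saturate. Multiply each step's effective yield, (Fm′ − F)/Fm′, by 0.5 × E to obtain relative electron transport. Approve the wording only if the stored pouches show a measurable response. The present evidence supports just "variable fluorescence remains at twelve weeks".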